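It is easy to dismiss a soil bacterium as a poor maker of iron-binding compounds when it yields little on succinate. It may make plenty on glucose, because strains differ in their best carbon source.

Likewise, the protease caspase-8 seems barely able to cut the protein gasdermin E in standard neutral buffer, yet does markedly better in mild acid, for unknown reasons. In both cases, the default condition hides a capacity.

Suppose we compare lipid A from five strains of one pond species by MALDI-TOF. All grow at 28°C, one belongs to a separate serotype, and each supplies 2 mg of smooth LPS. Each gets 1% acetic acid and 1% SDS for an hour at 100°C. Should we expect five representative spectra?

Unlike candidates again face one setting, which shortchanges any whose needs lie far from it.

| Candidate | Setting | Misreading |
|---|---|---|
| Soil strain | Succinate | Poor producer |
| Protease | Neutral pH | Weak cutter |
| LPS | Mild acid | Released fraction represents everything |

Expect spectra that may look clean without being representative, since intact LPS hardly registers. A strain can need fourfold acid, SDS and time, probably through core differences, though serotype alone cannot predict this.

- Check every new strain for loss of its O-antigen ladder on a silver-stained gel.
- If it remains, try 2% and then 4% of both reagents, sampling hourly for four hours.
- Choose the mildest successful treatment, since excess damages lipid A.
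- After escalating, compare spectra with an independent preparation hydrolysed in 1 M acetic acid.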